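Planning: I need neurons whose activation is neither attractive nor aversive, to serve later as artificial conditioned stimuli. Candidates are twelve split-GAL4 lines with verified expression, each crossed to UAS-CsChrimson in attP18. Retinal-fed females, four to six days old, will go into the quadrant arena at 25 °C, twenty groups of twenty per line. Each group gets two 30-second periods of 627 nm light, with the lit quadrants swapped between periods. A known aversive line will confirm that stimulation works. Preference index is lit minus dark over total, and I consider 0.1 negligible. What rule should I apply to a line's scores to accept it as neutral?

A score that fails to differ significantly from zero would reward noisy lines, so I need positive evidence that any effect is smaller than 0.1. That means an equivalence rule, with the group as the replicate, because flies sharing an arena and periods sharing flies aren't independent.

Can twenty groups support that? Twenty indifferent flies give an index with a standard deviation near 0.22 in one snapshot. Averaging two periods could bring that to about 0.16, giving a 90 percent interval of roughly plus or minus 0.06 across groups. Averaging frames late in each period should help further. Some neutral lines will miss the cut, but I need only a few usable ones from twelve.

A fixed quadrant bias should cancel when the lights swap. Failed stimulation would mimic indifference, but verified expression, retinal feeding and the aversive line make that unlikely enough to proceed. Slowing or stopping in the light would generally accumulate flies there and disqualify the line, which suits me, since that would be a poor conditioned stimulus anyway.

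What I can't dismiss is the assumption that the light itself scores zero. Flies are only weakly sensitive at 627 nm, but they can see bright red light, and even a small response matters against my margin. If illumination alone gave minus 0.1, mildly attractive neurons would look neutral and truly neutral ones would fail. The aversive line cannot reveal that offset. An empty split-GAL4 crossed to the same attP18 effector, fed retinal and interleaved with the candidates, can. Since every comparison shares it, about sixty control groups are worthwhile, widening my interval only to around 0.07.

I'll add that control, average both periods into one score per group, and accept a line only when the entire 90 percent confidence interval for its difference from control lies between minus 0.1 and plus 0.1. A pass will leave me reasonably certain that activation has negligible valence at this intensity.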